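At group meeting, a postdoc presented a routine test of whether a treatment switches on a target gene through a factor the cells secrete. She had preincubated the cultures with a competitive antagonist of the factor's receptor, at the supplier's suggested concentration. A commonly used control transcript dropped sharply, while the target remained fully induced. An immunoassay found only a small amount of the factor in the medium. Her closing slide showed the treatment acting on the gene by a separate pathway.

That slide risks presenting a false negative as a mechanism. A control transcript on the steep part of its dose-response curve falls readily, while a more sensitive target can stay on its plateau. For such a target, even scant secretion may be plenty.

The review recommended recording both genes' responses to serial dilutions of the purified factor, at the original time point, until the target is no longer induced. If the target proves unsaturated and no more sensitive than the control, the worry shrinks. Either way, she should set the antagonist dose by the target. This means giving enough factor to induce it fully and cover plausible secretion, then finding a nontoxic concentration that nearly abolishes that induction.

The repeat needs six groups: vehicle, treatment and factor, each alone and with antagonist. A separate pathway is supported when the factor's effect on the target disappears and the treatment's effect persists. She should also knock down the factor and assay it in cells and medium. If only knockdown lowers the target, the candidates include incomplete blockade, intracellular action and off-target effects.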